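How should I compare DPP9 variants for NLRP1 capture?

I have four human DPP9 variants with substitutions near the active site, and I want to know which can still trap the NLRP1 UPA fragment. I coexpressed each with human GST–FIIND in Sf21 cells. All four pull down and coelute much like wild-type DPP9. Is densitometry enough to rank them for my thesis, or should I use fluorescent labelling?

Neither will answer your question with those samples, because there is hardly any free UPA to trap. Self-cleaved FIIND remains a single, very stable particle. Your bands report its weak binary contact with DPP9, which persists even with Val-boroPro in the active site. A variant unable to trap UPA could therefore look normal.

Supply the fragment separately. Coinfect with GST–FIIND (preferably M1184V, to limit oligomers), your DPP9, and SUMO–UPA whose UPA begins exactly at residue 1213. The cells remove SUMO and reveal the end that enters the active site. Purify through GST, cut off the tag, and collect the complex by gel filtration, avoiding void and oligomer fractions.

Then score assembly by SEC–MALS at one matched concentration within 0.5–1 mg/ml, fitting the two parts of any double peak independently. Successful trapping should give an early species near 250–265 kDa. Binary complexes come apart during the run and leave the 190–200 kDa DPP9 dimer.

Reports from different groups don't fully agree, so first try wild-type DPP9 with and without SUMO–UPA. Compare your variants only after confirming that the heavy species depends on that addition.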